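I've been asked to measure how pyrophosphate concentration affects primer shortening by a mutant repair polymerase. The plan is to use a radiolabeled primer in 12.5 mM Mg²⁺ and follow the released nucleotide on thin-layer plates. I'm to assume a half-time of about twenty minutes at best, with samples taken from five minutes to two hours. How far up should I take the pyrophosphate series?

Magnesium pyrophosphate comes out of solution above roughly 5 mM. Stopping there can waste useful range with a fast enzyme: T7 DNA polymerase at 4 °C, started with Mg²⁺, reacts in seconds and gives usable rates up to 12 mM. But clouding takes something like half a minute, and my first sample comes at five minutes. Whatever order I mix in, a concentrated reaction would spend nearly all its time with precipitate present. The ordinary limit applies to me. I'll titrate below it, using concentrations that stay clear for the full two hours.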